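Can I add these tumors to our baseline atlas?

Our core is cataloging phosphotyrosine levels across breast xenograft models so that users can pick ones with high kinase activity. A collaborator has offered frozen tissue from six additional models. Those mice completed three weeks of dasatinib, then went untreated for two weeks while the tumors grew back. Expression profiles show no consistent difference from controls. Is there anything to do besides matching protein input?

The three weeks of dasatinib matter here, even with two weeks off. The drug will have left the plasma, but after such a course, Src family kinases, their substrates and other targets can stay underphosphorylated for one to three weeks. Regrowth and unremarkable expression profiles don't establish recovery. Your atlas could end up labeling a model as low in Src activity because of its treatment history.

Ask for the vehicle tumors and use those as the baseline entries. Label the others as previously treated, with days since the last dose.

To measure the carryover, run four or five of each per model with isobaric tags. Correct loading from the channel medians of the immunoprecipitation supernatant, then calculate log2(treated / mean vehicle) within each model. Look for joint decreases in Src family sites, substrates such as tensin and CDCP1, DDR1 and ephrin receptors.

I wouldn't assume that four weeks off is safe, either. The evidence covers one regimen and doesn't establish when signaling returns, so any cutoff needs your own timed collections.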